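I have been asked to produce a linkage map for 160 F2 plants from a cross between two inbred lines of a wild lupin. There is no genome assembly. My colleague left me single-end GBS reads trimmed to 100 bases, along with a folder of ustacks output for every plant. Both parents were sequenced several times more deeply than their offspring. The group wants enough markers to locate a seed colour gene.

My map will depend on finding the same tags across plants and recognising heterozygotes, so the reference comes first. I would ordinarily run cstacks next, but it can lose most shared tags without an error message. Deeply sequenced tags seem most vulnerable, which puts my parental data at risk. I will do the merge with ustacks.

First, I will extract every consensus from every plant, name each uniquely with its plant identifier, and write them all into one FASTQ file with constant, high quality scores.

Next, I will run ustacks on that file with `-m 1`. Each record is already a whole locus, so a single copy must count. These parents are inbred and the cross may have little diversity, so I will try `-M 1`, moving to `-M 2 -N 4` if they are more divergent. I will keep clusters containing at least 80 distinct plants.

Then comes the step I must not skip. I will compare the survivors all-against-all with blastn and keep one tag per group at 98% identity or above. If both parental alleles stay in the reference, each attracts its own reads, and a heterozygote becomes two apparently homozygous loci. That could cost me around half my SNPs at this presence threshold.

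Only then will I align the trimmed reads with Bowtie 2 and call SNPs with GATK, requiring about eight reads per genotype.

Support for this route comes from a few plant datasets and older software, so I will also run cstacks with comparable settings and confirm that I recover nearly all its shared tags. In subsampled reads, tag counts should climb to a plateau as depth increases. If loosening the presence filter yields fewer SNPs, I will look for leftover allelic duplicates. Before mapping, I will try neighbouring mismatch and identity settings, tightening them if heterozygosity far above the expected half suggests merged paralogs.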